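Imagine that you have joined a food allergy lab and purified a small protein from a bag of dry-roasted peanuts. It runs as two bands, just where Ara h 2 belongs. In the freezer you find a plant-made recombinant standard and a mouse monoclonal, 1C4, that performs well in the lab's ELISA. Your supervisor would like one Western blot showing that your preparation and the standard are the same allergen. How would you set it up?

A band appears when an antibody can bind its epitope on protein that has been heated, separated and transferred. It therefore reflects sample treatment as well as what was in the tube.

Now, Ara h 2 is rich in disulfides, and your antibody works in ELISA, so you may want to protect the fold by skipping reductant. Do that, and your peanut lane can come up empty beside a perfectly good standard. You see, 1C4 binds the folded recombinant either way, but can overlook the roasted-peanut protein unless you reduce it. The reason has not been established.

So reduce it. Add one volume of 4× sample buffer containing 300 mM DTT to three volumes of protein, give it ten minutes at 95 degrees, and load two micrograms. Run DTT-free portions several lanes away, and stain a twin gel to show that protein was loaded. An antibody signal at 16 to 18 kilodaltons after reduction supports identity, whatever the untreated lane does.

Remember that this is one antibody's behavior. Others need their target's disulfides intact, so try both treatments with any new pair.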